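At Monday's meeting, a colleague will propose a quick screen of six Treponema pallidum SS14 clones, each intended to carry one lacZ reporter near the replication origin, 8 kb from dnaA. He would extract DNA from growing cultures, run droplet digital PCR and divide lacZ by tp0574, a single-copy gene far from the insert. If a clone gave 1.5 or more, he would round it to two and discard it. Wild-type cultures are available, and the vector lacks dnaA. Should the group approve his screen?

This rule could throw away all six clones even if every one were correct. One insert at this location in SS14 reads roughly 1.3 to 1.7 against tp0574, so his cutoff falls among the values that a clean clone gives. Repeating the wells would only make the inflated ratio more precise.

The essential revision is to use dnaA as the denominator. This neighboring gene removes most of the excess, whose cause is suspected, though not proved, to be ongoing chromosome replication. He should digest with an enzyme that parts tandem copies outside the amplified targets, obtain λ = −ln(negative droplets/total droplets) for each assay, and report λ_lacZ/λ_dnaA at equal input.

He should also replace rounding with a measured baseline, since single copies still stray about a fifth from 1. Replicate wild-type cultures, harvested like the clones and assayed for the native insertion site against dnaA, will supply it. Clones reproducibly above that range need a search for extra copies, and every clone needs a vector backbone test and whole-locus PCR or sequencing. Approve the screen with those changes.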